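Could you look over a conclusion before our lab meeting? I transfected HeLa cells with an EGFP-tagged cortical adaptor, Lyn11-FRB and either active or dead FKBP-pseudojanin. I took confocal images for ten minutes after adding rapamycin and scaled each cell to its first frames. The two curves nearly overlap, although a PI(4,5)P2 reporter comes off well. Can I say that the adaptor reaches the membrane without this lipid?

Lyn11-FRB can itself lower a peripheral protein's membrane localization before any rapamycin arrives. Your dead-enzyme cells carry it too, and scaling resets every baseline to 100%, so you could be missing a loss that has already happened. The reporter only shows that the lipid fell.

First, image the adaptor alone, with the anchor, and with the whole system, plus free EGFP separately. Match expression, total DNA and timing, and keep lipid reporters in other wells. Compare unnormalized L = 100 × M/(M + C), using mean membrane and cytosolic intensities. Even total release leaves 100 × L(EGFP)/L(baseline) percent of the starting value.

If the anchor lowers L, try less of it, confirming that localization recovers and rapamycin still releases the reporter. If L is unchanged and well above EGFP, your curves validly test retention over minutes.

Then omit the anchor and express constitutive 5-phosphatase IV for about 14 hours, alongside inactive-enzyme and adaptor-only controls. A PI(4,5)P2 reporter should leave while a phosphatidylserine reporter stays. Adaptor loss specific to active enzyme supports dependence, possibly indirect.

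Evidence for anchor interference is limited to one protein, so let these comparisons decide.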